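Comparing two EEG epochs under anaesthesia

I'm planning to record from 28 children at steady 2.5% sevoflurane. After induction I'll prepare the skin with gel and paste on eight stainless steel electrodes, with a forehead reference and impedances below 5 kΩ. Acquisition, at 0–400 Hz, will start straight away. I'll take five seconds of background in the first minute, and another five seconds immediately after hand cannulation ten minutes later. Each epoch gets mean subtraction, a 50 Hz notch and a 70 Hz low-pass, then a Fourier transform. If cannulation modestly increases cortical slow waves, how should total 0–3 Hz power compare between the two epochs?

Stainless steel electrodes are polarisable. When they first meet gel and skin, they develop offset potentials that can reach many millivolts and take minutes to settle, while the skin potential also shifts as the gel soaks in. Low impedance does not prevent this, and recording down to 0 Hz preserves it.

Could that drift rival the brain signal? Mean subtraction removes a constant offset but leaves the slope, and neither of your filters touches it. As a rough illustration, a drift of 0.1 mV per second produces a 500 µV ramp over five seconds, or about 145 µV root mean square, nearly all below 3 Hz. That matches or exceeds even the large slow waves of an anaesthetised child. The epochs also do not share the problem equally, because the background is taken when drift is steepest and the cannulation epoch after ten minutes of settling. Averaging 28 children will not cancel it, since drift in either direction adds power.

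Total 0–3 Hz power is therefore likely to be higher in the background epoch, so cannulation could appear to reduce slow waves even though it modestly increases them. The size of the distortion depends on your actual drift.

Use silver/silver chloride electrodes, let the traces stabilise, and take the background immediately before cannulation. High-pass the continuous recording at about 0.5 Hz before cutting epochs, then compare 0.5–3 Hz power.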